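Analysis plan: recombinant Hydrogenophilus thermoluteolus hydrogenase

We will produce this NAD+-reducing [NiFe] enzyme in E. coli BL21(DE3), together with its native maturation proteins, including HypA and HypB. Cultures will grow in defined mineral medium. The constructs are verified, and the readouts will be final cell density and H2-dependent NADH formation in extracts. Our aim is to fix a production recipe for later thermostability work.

We will compare triplicate cultures at 0, 0.3, 1, 5, 25, 100 and 500 µM NiCl2, record growth, and adopt the lowest concentration giving maximal specific activity.

A borrowed dose needs checking because laboratories disagree, for unknown reasons. Cupriavidus necator soluble hydrogenase in M9 autoinduction needs only 1 µM, even without a permease, and 25–100 µM is unhelpful or harmful. Its IPTG-induced regulatory counterpart can improve up to 100 µM despite having a permease.

We will evaluate genetic changes separately, since for that soluble enzyme extra nickel only partly replaces HypA/HypB and cannot match a permease.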